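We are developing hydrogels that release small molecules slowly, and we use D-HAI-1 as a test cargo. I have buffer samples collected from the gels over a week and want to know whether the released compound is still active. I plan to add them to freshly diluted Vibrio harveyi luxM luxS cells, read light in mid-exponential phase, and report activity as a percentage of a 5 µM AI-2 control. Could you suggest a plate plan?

Put a low dose of AI-2 in the test wells, or fully active cargo could look dead. Young cultures have little of their own CAI-1, and receptors without signal keep the shared relay phosphorylated. HAI-1 by itself may therefore reach only about 0.1% of your proposed control, although it can roughly double the response to a little AI-2.

1. Run gel samples, unloaded-gel buffer and fresh D-HAI-1 standards, each with and without 0.15 µM AI-2. Match buffer volumes throughout.
2. Calculate R by dividing blank-corrected light by optical density.
3. Score a sample as active when R(sample + AI-2) reproducibly exceeds R(sample) + R(AI-2) − R(buffer).
4. Compare serial dilutions with fresh HAI-1 standards extending well below 0.1 µM. The boost may already be maximal at that dose, so undiluted samples could hide substantial losses.
5. Hold the read time constant. Overnight responses may include endogenous CAI-1 and need their own standards.

Other groups' results are not uniform, so run the standards first and confirm the boost in your cells before using up the gel samples.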